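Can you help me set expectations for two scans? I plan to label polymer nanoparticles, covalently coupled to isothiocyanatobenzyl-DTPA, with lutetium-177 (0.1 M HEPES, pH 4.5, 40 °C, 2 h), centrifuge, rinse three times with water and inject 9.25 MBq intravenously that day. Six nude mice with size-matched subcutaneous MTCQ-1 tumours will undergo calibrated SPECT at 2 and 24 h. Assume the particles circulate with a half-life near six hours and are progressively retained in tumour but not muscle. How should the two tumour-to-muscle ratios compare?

Your assumed kinetics leave about 79% of the initial blood concentration at 2 hours and 6% at 24 hours, a roughly thirteenfold fall. Muscle signal should largely follow its blood content, while the tumour keeps accumulating particles. Physical decay removes only about 9% between scans and cancels within each ratio.

If the scans misled you despite good calibration and clean washes, the likeliest hidden step would be lutetium leaving the particles after injection, since SPECT follows the isotope wherever it goes. Water rinses do not test stability in serum. However, the chelator is covalently attached, benzyl-DTPA holds lutetium reasonably well over a day, and same-day injection leaves little time for radiolysis. Labelling at pH 4.5 also discourages hydroxide colloids that could pellet with the particles. Some release is plausible, but free lutetium goes mainly to bone and liver, and small chelates go to urine. Reversing the trend would require extensive loss from the tumour or substantial muscle retention, and neither is likely. Conspicuous skeletal uptake would be the warning sign.

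The other weak point is the late muscle measurement. With 9.25 MBq injected, muscle counts at 24 hours may approach the reconstruction background, so scatter or spill-in could distort the denominator. This could noticeably change the size of the ratio, but is unlikely to erase such a large expected rise. Use a generous muscle region away from bone, bladder and liver.

Expect the tumour-to-muscle ratio to be clearly higher at 24 hours than at 2 hours. The early scan should show modest contrast against a strong blood pool, and the late scan a much more distinct tumour, probably alongside bright liver and spleen. Ideal kinetics could give a rise of tenfold or more, although the muscle background may compress the measured increase to severalfold.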